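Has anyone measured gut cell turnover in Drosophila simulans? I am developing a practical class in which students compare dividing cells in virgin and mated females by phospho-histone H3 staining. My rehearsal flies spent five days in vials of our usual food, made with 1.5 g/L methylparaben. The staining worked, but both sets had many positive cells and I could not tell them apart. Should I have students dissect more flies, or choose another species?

Check the virgins' food for slime, and suppress any you find in both groups, before changing species or sample size. Preserved food can still grow a microbial film when it holds only virgins, probably because there are no larvae to break up the surface. Microbial stress can multiply gut mitoses severalfold, lifting your controls to the mated level. Extra dissections would only measure that misleading comparison more precisely.

1. Set up virgins exactly as you would for class, with the same crowding, temperature and time in the vial. Look each day for a shiny, tacky or mucous coating.
2. If you see one, cook food with 3 g/L methylparaben (Nipagin) for both groups, keeping the solvent equal. This is a starting point from laboratory practice, and I would not assume your simulans stock tolerates it. Confirm that the food stays clean and the flies survive and lay normally. The preservative can also change their microbiota.
3. Give both groups fresh vials every day or two, and more often if the coating returns.
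4. Note the surface at each change. Make it a rule beforehand to drop slimy vials, and report how many each group lost.
5. Rehearse again with both groups under both the old and new routines, dissecting at a known time after mating. Average within vials, then divide the mated mean by the virgin mean and calculate a confidence interval across vials. Add lineage tracing if your stock allows it, since mitotic counts are only a snapshot.

Healthy virgins should have few dividing cells. If their counts drop and the groups separate, your housing was probably responsible. If both are low, confirm mating, reconsider the sampling day and include a responsive melanogaster strain. Conclude that your stock barely responds only when the baseline is clean and the interval rules out a useful difference. If the original food stays clean and virgin counts are low, keep your recipe.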